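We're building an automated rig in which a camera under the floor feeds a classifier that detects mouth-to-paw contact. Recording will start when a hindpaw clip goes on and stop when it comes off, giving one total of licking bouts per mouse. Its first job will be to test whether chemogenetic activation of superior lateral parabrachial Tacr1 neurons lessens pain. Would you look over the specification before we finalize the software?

Add a shaking detector and extend the recording. Even a flawless classifier will find fewer licking bouts whether these neurons are activated or silenced. Activation also brings about twice the shaking and minutes of licking after release, and your rig would miss both.

Program three windows: a baseline after dosing, 60 seconds with the clip (70 at most), and a fixed recovery window that outlasts the controls' response. Five minutes is a reasonable first setting. For each window, export shaking duration, licking duration, bout count, escape attempts and freezing. Validate these against blinded hand scoring, and keep clip experience equal between groups.

Have the software flag any group whose bouts go down while shaking or recovery licking goes up. That flag cannot distinguish worse pain from a stronger effort to dislodge the clip. Send flagged groups on to 10% mustard oil and an open field test.

Allow an analgesia label only when mice move normally, licking and shaking both decrease, and no other response takes their place.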